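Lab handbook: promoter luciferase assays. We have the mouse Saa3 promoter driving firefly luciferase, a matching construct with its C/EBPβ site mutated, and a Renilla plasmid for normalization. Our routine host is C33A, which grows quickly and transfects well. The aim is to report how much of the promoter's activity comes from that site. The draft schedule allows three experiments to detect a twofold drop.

Establish that the host supports activation through the site before adopting that schedule. If a necessary coactivator is missing, mutant and wild type will look alike however often you repeat them.

HPV control regions are the warning. Losing an activating C/EBPβ site can cut activity about fourfold in HeLa or keratinocytes yet do almost nothing in C33A, possibly because C33A has little of the SWI/SNF ATPases BRM and BRG1. That explanation is untested and results vary between labs, so measure the effect for Saa3 yourself.

1. Compare candidate hosts by immunoblot or expression data for BRM and BRG1. Blot for the C/EBPβ isoforms too, because more activating LAP relative to inhibitory LIP may give a larger effect.

2. Pilot both constructs in C33A and HeLa, adding relevant primary cells if possible. Some regulation appears only in primary cells.

3. Include a known activating C/EBPβ site mutant and its parent in every host. This is the decisive control. Extra LAP can stimulate a promoter even in C33A, perhaps indirectly, and repressive sites can still work there, so neither qualifies the host.

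4. Titrate 25 to 200 ng of reporter per well in 96-well plates, holding Renilla fixed. Within each host, divide the area under the mutant's normalized curve by the wild-type area, so that no single dose decides the result.

5. Plan about n = 8(s/d)² + 2 independent experiments per host for 80% power at two-sided 5%. Here s is the pilot standard deviation of log2(mutant/wild type), and d is the log2 effect sought. To claim no effect, require the 90% confidence interval to fit inside a margin chosen beforehand.

6. Follow up a null by confirming that the mutation abolishes binding in vitro and that the same plasmids differ in responsive cells. Together these show that the site's function depends on cell type.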